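Five minutes in 1% Triton detergent is meant to dissolve the tiny vesicles that cells release, providing a blank for uptake experiments. Yet pelleted material treated this way, then dyed and cleaned, can still give cells nearly as many fluorescent spots. Surviving vesicles and protein aggregates are both possible explanations.

In repeated tissue staining, borohydride is used to extinguish one round of dyes before the next. A green dye coupled to newly copied DNA stays bright, for unknown reasons, and can be mistaken for a later marker. Both cases invite misreading because a signal is presumed gone when it is still there.

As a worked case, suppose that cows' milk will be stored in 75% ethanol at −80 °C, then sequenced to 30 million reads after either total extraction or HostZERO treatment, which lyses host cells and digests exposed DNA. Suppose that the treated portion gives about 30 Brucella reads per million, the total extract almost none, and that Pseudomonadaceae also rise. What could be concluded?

The interpretation depends on whether a destructive step really removes the signal, and small, sheltered features frequently persist. Ethanol followed by nuclease matches the detergent or bleach, and the Brucella reads match the lingering fluorescence, though no shared mechanism is implied. An analyst certain that preserved bacteria lose their DNA would attribute the reads to something else, trust the total extract, and perhaps clear contaminated milk.

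Selective host lysis can succeed after such storage, leaving Brucella detectable at a few tens of cells per millilitre. The result is therefore consistent with true enrichment, although unmeasured losses prevent converting reads into cell counts. Confirm the hits with BLAST, and process known negative milk alongside milk spiked before preservation. The spike should be enriched and the negative should stay near zero. The rise in Pseudomonadaceae establishes nothing yet, because kit DNA can produce it, so sequence a blank for each kit. If the Brucella reads clearly exceed both negative milk and blanks, report its DNA as detected and use depletion for the remaining samples.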